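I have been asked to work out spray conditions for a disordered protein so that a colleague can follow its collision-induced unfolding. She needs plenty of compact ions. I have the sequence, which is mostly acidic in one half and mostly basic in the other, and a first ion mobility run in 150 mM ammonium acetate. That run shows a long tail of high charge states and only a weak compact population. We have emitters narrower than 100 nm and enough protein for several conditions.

Most people would first add some NaCl, since these emitters tolerate it and salt can make folded proteins look smaller. But the two halves of this chain probably attract each other, and salt would screen that attraction. The chain would open before spraying, giving more highly charged, extended ions. Sodium adducts are unlikely to make up for that.

So my biggest gain should come from lowering the ammonium acetate itself. It is volatile, but it still screens charges while the protein is in solution.

First I will map the charges properly to confirm the two regions. Then I will rank candidate buffers by I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge. Our present buffer comes to 150 mM. I will start at 20 mM ammonium acetate without NaCl, provided the protein stays soluble, and compare it with 60 and 150 mM. Tris or phosphate would need a separate test, because buffer identity also matters.

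With emitter size and gentle source settings fixed, I will record mobility for all charge states. I will normalise each collision cross section distribution to unit area, multiply by that state's share of the intensity, and sum them. Following just one state would hide ions moving to higher charge. I will compare the mean and compact fraction across replicates, then give my colleague an intense, low-charge precursor that actually measures as compact.

The evidence for this comes from a single disordered protein and includes no unfolding curves, so I want checks. Cross sections should vary little with adduct count, and a folded protein of similar mass should not expand across my buffers. If there is spare material, NMR should show slower diffusion at higher ionic strength. I will describe the outcome as a relative population shift, since sprayed ions are kinetically trapped.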